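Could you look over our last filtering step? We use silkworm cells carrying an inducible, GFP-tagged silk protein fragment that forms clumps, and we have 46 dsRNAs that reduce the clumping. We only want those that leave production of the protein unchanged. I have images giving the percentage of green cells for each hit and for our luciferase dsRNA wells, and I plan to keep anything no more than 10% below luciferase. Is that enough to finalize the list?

Keeping whatever matches a foreign-gene dsRNA is the usual filter, but it assumes that this dsRNA does nothing. One short match to a silkworm transcript could lower your reporter, so hits that lower it equally would pass, however tight your replicates.

Check the luciferase dsRNA first.

1. Search both strands against silkworm transcripts for 19-nucleotide matches, and choose a second, unrelated control with none.
2. Plate both controls beside untreated cells, induced identically, in independent experiments. This comparison matters most.
3. Estimate each control's ratio to untreated cells, c, with a confidence interval. Include per-cell intensity, because dimmer cells can still count as green.

If all three agree well within 10%, keep your filter. If both controls are equally low, suspect a general dsRNA effect and retain a dose-matched baseline. If only luciferase is low, provisionally multiply each hit-to-control ratio by c. With c = 0.8, your cutoff would admit 28% losses. Then retest retained hits for expression and clumping against the clean control.

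Meanwhile, describe them only as matching a dsRNA of untested neutrality.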